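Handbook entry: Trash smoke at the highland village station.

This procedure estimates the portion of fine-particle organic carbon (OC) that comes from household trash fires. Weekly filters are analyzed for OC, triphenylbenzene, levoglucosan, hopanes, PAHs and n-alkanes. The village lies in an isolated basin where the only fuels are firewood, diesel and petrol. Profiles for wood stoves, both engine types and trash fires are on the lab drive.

1. Compare the profiles with local fuels. Where natural gas or LPG is burned, omitting it can push its PAHs onto trash and inflate that estimate despite triphenylbenzene. This basin burns neither, so no gas profile is needed.
2. Run the usual chemical mass balance with the four stored profiles, because they cover the local combustion sources.
3. Review marker residuals, collinearity, R² and χ² to catch ordinary fitting problems.
4. Divide trash OC by measured OC and report that share with its usual sensitivity range, since profiles vary with burning conditions.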